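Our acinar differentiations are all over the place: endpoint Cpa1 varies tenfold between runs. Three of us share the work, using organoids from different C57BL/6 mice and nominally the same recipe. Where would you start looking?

My first suspect is the starting organoids, particularly line and passage. Adult pancreatic cultures become more ductal as they expand, and early passages can carry over acinar or acinar-derived cells, so preparations can differ greatly in how much Cpa1 they can make. Sort your existing runs by mouse, passage, operator and reagent lot, and see what the high values follow.

Look at the raw Cts at the same time. If Cpa1 is above about 32, or you're calculating fold change against a barely detectable day-zero sample, much of the spread could be measurement noise. Rerun stored RNA from high and low runs together, with two reference genes such as Rplp0 and Tbp, and diluted pancreas RNA as a shared calibrator.

If the difference holds, have all three of you differentiate the same good line and poor line side by side, in triplicate with one batch of medium, and let one person do the qPCR. If it follows the line, bank each at a matched early passage, work within a few passages of thawing, and compare treatments within each mouse.

If it follows the person, density and fragment size are the likeliest reasons, followed by carryover of expansion medium in the domes. Watch each other set up, then agree on seeding numbers, days since splitting, washes, and the interval from last feed to harvest.

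If you use dexamethasone or picropodophyllin, compare when each of you adds and removes them. In acinar-derived organoids they start redifferentiation, but leaving them in can blunt the late Cpa1 rise even while Krt19 falls. Test days 0 to 4 only, ending with a complete medium change, against your current schedule on day 8.

If everyone agrees on shared medium, suspect the reagents, especially matrix lot, conditioned medium and repeatedly thawed stocks. Reserve single lots, make single-use aliquots, and include one reference line in every run.

Add Ptf1a, Amy2 and Krt19 to see whether the whole program moves with Cpa1. If even your best runs sit orders of magnitude below pancreas, you're probably seeing fluctuations in trace expression, and a revised recipe, inducible Ptf1a or fresh acini would serve you better than further standardizing.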